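Rod-shaped Halobacterium cells turn into spheres when EDTA disrupts their protein coat. Microbiologists look for this change before adding a dye that blocks PCR from dead cells, because the intact coat probably slows the dye's entry and lets some dead cells pass as living. Any treatment can be underestimated when its target is wrapped in something it crosses poorly.

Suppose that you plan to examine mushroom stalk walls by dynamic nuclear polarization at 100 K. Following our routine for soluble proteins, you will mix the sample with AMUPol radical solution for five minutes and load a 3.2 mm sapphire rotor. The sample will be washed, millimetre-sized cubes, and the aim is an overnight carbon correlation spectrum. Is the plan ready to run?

A routine for freely accessible molecules is being applied to walled tissue, where the reagent may remain outside. The radical could be held back by packed wall polymers much as the dye seems to be by the coat, wasting the night on noise. Mycelium can show no enhancement after any amount of mixing, and its remedy is mechanical, with grinding giving about 30-fold. For stalks this remains a suspicion, so run a pilot first.

1. Prepare fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10).
2. Add 50 µL to each of two 5 mg portions.
3. Mix one, and grind the other in the solution for 10–15 minutes.
4. Compare microwave on/off ratios on the wall peaks at 99–105 ppm.
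5. If grinding raises the ratio, use ground tissue for the overnight run.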